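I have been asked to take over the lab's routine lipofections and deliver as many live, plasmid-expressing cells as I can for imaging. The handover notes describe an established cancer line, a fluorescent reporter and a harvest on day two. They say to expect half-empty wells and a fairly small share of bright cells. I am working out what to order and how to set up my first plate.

Ordinarily I would keep the serum and drop the antibiotics, but that does not directly stop apoptosis, which may be what empties these wells. I will order Q-VD-OPh to inhibit the caspases, since our imaging does not concern them. My cells will get 100 µM for 20 minutes before I add complexes, and it stays through the 48-hour harvest. I hope for more survivors and a higher proportion of bright ones. With so little evidence across lines, I will check against matched DMSO wells, floaters included.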